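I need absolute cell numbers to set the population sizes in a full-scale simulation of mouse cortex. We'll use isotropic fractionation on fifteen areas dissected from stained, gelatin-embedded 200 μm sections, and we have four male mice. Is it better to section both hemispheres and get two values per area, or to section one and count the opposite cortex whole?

The choice is between repeating a procedure with many handling steps and checking its yield. Repetition reduces scatter, but if each step sheds a little material, every repeat falls short in the same direction.

Two sectioned hemispheres could therefore agree nicely and leave your simulation missing 25-30% of its cells. That is the shortfall to expect from this preparation, even without visible loss, and it probably builds up as the fragments are cut and moved.

Take the second option. Give the whole cortex the same borders and white matter as the sectioned one, and calculate intact total / regional sum for each mouse, expecting roughly 1.4. Multiply that animal's areas by its factor, and only then average. This assumes symmetric hemispheres and uniform loss, and will set the model's overall scale while leaving the proportions between areas unchanged.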